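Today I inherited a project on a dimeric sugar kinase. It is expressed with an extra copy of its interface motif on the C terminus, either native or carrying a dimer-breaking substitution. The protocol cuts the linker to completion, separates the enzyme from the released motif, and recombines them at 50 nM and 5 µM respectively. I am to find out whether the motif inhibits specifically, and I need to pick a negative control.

Most people would reach for the point mutant first, and here so will I. I would prefer a scramble if the motif stayed attached during the assay, because tethering can concentrate a weakened motif enough to cap the intact interface. Our linker is cut beforehand, so the motif acts at just 5 µM, with no local enrichment.

I will compare replicate rates for enzyme alone, with native motif and with mutant motif in the same buffer. If only the native motif inhibits, I will read the effect as specific.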